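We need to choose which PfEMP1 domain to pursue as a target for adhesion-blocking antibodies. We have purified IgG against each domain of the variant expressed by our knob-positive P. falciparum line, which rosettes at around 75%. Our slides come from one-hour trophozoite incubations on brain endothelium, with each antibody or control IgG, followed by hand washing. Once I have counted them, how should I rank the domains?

First establish binding well above background, or you will be ranking noise. Rosettes probably screen trophozoites from the endothelium, and purifying the infected cells only makes them aggregate.

Set up fresh wells with 500 µL of unpurified, synchronized rings at 5% parasitemia and 1% hematocrit, without heparin, so contact comes before rosetting. Grow them overnight at 37°C in 5% CO₂ to pigmented trophozoites. Their hold is weak, so clear unbound cells by leaving the slide face down on supports in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes.

Overnight antibody exposure may separate domains poorly. Also test reversal by treating established adhesion with each antibody for up to an hour, followed by a gravity wash. Fix, stain and count at least ten preset fields. Rank by 100 × (1 − antibody density ÷ control IgG density), and immunostain to confirm that bound cells express your variant.

This approach has limited support and mixed results across labs. Before committing antibody, compare ring and trophozoite starts alongside binding and nonbinding nonrosetting lines. Static results will not establish an effect on sequestration in patients.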